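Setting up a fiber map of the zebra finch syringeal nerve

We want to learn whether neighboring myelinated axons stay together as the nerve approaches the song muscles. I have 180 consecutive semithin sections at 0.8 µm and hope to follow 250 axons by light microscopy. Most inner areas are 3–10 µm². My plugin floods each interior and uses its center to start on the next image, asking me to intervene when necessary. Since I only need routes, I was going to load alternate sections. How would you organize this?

Best answer: A small axon's interior occupies only a few pixels, and its position and outline vary slightly from section to section. A point inherited from the previous image can therefore easily land outside it. For interiors below about 4 µm, doubling the gap tends to more than double the chance of failure at each step. You load half as many images and still make more corrections.

Plan on using all 180 sections, even for routes alone. A calculation showing that tilt moves an axon by less than its radius is no assurance, because it assumes a straight, regular tube.

1. Convert inner areas to diameters with d = 2√(area/π). Yours come to about 2–3.6 µm, within the troublesome range.
2. Aim for ten pixels across an axon, or about 0.2 µm per pixel for your smallest. Retain grayscale, since binarizing can create holes in the myelin that let fills leak.
3. If you still hope to skip, first run one short segment using every section, every second and every third. Follow the same axons in each run, with a fair share of the thinnest.
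4. Judge the runs by total stops over that segment. Estimate the project as axons × images × the stop rate for that spacing. If you only have a total for 0.8 µm, multiply it by about 1.35 for alternate sections or 1.45 for every third.
5. Trace the chosen series, placing a circle manually wherever an interior will not fill.
6. Look for errors that raised no prompt, including jumps and traces in pale pockets between sheaths. Review abrupt area changes as percentages of each axon's mean, allowing more fluctuation in thin axons.

Those multipliers have a slim basis and describe interruptions, not hours, so trust your own pilot over them. Software that predicts motion may cope better with gaps. Your map will also exclude unmyelinated fibers, which this imaging cannot resolve.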